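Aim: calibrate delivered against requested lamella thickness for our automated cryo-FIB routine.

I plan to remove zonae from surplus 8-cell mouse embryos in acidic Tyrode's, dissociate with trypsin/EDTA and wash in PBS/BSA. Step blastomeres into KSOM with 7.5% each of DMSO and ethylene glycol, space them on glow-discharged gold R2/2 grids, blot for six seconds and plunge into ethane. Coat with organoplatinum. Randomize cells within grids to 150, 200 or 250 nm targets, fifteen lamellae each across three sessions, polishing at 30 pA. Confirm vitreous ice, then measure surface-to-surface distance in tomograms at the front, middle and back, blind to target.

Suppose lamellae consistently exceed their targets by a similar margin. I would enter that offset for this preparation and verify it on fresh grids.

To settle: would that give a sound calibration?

If this offset were to mislead us despite repeating on fresh grids, the cause would have to be something shared by every session. Freezing is the first candidate. These blastomeres are roughly 35 to 40 µm across, well beyond what plunging normally vitrifies. However, we have dissociated the embryos, introduced 15% permeating cryoprotectant and required confirmation of vitreous ice. Poor freezing would therefore cost us samples visibly, with little chance of silently shifting the calibration.

Could the cryoprotectant or the tall cells change how the material mills? They could, as could the platinum coat and polishing current, but the offset is claimed only for this preparation. Those influences belong in the number we want. Taper is covered by measuring the front, middle and back, and randomizing within grids separates target thickness from grid quality.

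Now consider the ruler. Tomograms give us both surfaces directly, so we need no assumed electron mean free path, which the cryoprotectant might alter. The missing wedge blurs those surfaces, but the error should be modest against 150 to 250 nm. Even measuring vertically through a lamella inclined by ten degrees adds only roughly 1.5%. A substantial scale error would also grow with target thickness, whereas we are supposing a similar excess at all three.

Water condensing after polishing deserves more thought, because it could add a constant thickness. Yet a substantial deposit should appear in the tomograms as a featureless layer outside the cytoplasm and vary with waiting time. A thin, reproducible layer is part of what the routine delivers to the microscope. Selective breakage could also inflate the averages, but it should mainly affect the 150 nm group and so would not readily produce a uniform margin.

None of these risks seems likely to create a false, consistent offset. We can be reasonably confident in the calibration for this preparation between 150 and 250 nm, so we should go ahead as planned, including verification on fresh grids.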